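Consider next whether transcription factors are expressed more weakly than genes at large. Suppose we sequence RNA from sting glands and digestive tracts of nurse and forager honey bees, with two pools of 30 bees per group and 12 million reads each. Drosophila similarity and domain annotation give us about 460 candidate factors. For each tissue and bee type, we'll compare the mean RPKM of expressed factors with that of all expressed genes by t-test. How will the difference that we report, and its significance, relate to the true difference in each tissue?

We will probably report a lower mean for transcription factors in both tissues, but in the sting gland the gap will overstate the difference between typical genes and yet is likely to test as nonsignificant. The digestive tract has a better chance of showing a real difference as significant.

The reason is that a venom gland devotes much of its mRNA to a few secreted products, especially melittin, whose short transcript further raises its share of RPKM. Could one gene matter among roughly 10,000? If it supplies half the summed RPKM, it doubles the overall mean, and it also makes the standard error about half of that mean. The gap between our groups cannot exceed the mean itself, so Welch's t cannot rise much above 2, even if the factors are barely expressed. A pooled-variance test does worse, because it assigns that huge variance to our few hundred factors as well, and a share of roughly a tenth is enough to defeat it. More reads or bees would not help, since the spread is among genes.

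Gut expression is also skewed, by digestive enzymes for example, but should be less dominated by one transcript. We could therefore wrongly conclude that factors are weakly expressed only in the gut. We should instead compare factors with the remaining genes using log RPKM or a rank test, and report medians for each tissue and bee type.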